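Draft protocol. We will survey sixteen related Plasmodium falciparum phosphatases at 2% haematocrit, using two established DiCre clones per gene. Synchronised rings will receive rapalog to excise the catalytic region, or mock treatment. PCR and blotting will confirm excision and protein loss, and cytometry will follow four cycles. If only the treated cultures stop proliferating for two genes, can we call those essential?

Comments. A few exceptions drawn from many tests can be mostly routine errors. Rare variants in viral RNA from artificial bloodmeals, for instance, can be artefacts, probably of oxidation. In knockout screens, the corresponding error is failed integration, which makes dispensable genes look essential and warrants only "undetermined".

That error needs a verdict based on a line that never appeared. Your lines already exist, and you will watch them lose the gene, so the usual reading holds.

1. Confirm excision and protein loss as drafted.
2. Compare both clones with their mock controls.
3. Where verified inactivation stops proliferation, report the gene as essential for asexual growth in your conditions.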